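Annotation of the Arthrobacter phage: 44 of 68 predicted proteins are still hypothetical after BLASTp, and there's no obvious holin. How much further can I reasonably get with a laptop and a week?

You might name another five to fifteen proteins, with a fair chance of finding the holin. Having half the genes still hypothetical is normal for an Arthrobacter phage.

Spend the first day running Pharokka and checking starts and gaps, since small holin genes are easily missed. Compare with relatives in PhagesDB and Phamerator, where many Arthrobacter phages have been manually curated.

Give the next three days to the HHpred web server, searching PDB and Pfam. Look for probabilities above 90%, good alignment coverage and a function that suits the gene's neighbourhood. Meanwhile, run Phold for structure-based matches, which is feasible in CPU mode for one genome. Save ColabFold and Foldseek online for a few interesting leftovers.

For the holin, run DeepTMHMM on the genes around the endolysin, looking for a protein of roughly 60 to 150 residues with one to four transmembrane helices. If none fits, check just downstream of the tail genes, then the whole genome, because lysis genes aren't always adjacent. Where several candidates fit and none has homology support, annotate them as membrane proteins.

Use the last day to record the evidence for each call. The SEA-PHAGES approved function list is a useful guide to naming, and you can deposit without an identified holin.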